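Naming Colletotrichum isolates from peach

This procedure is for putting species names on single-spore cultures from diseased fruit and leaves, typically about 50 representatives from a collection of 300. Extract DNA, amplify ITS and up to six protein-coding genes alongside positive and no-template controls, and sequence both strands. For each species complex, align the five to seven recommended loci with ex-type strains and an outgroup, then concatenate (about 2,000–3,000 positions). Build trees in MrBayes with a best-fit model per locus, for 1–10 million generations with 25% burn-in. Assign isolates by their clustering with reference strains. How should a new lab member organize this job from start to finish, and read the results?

Let's follow one fungus from the peach to its name. The first place we can lose it is in going from 300 cultures to 50. Different species can look alike, so we choose across orchards, tissues and colony types. A rare species may still be left behind, which limits our inventory and frequency estimates but doesn't make the assigned names wrong.

Next, a single-spore culture gives us one genotype, and PCR controls and reads from both strands guard against contamination and miscalls. Its loci then become one concatenated row, where a swapped label or a conflicting gene could be hidden. We can spot that by inspecting the individual gene trees before joining them.

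Could MrBayes or its models create our groups? Method choice can rearrange short, weakly supported branches. To change a name, though, it must move an isolate away from its matching ex-type strain and into another species. With five to seven informative loci, that is unlikely for a well-supported match. Maximum likelihood is a cheap cross-check, and disagreement will mostly involve cases that were already borderline.

So we run the procedure as written. We preserve the cultures, give each a permanent identifier, select representatives, extract DNA and sequence ITS to find the complex. We then sequence that complex's recommended loci, including ApMat where appropriate for the gloeosporioides group, check the traces, and collect current ex-type sequences and an outgroup. We align each locus, concatenate, assign models and run independent analyses until the average standard deviation of split frequencies is below about 0.01 and effective sample sizes exceed about 200, discarding the first 25%.

We name an isolate when it falls in a clade with one species' ex-type, with posterior probability of at least 0.95 and no strong conflict among genes. Otherwise we record it as Colletotrichum sp. within its complex. Finally, we deposit the sequences and alignments, and report species counts for the sequenced isolates only.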